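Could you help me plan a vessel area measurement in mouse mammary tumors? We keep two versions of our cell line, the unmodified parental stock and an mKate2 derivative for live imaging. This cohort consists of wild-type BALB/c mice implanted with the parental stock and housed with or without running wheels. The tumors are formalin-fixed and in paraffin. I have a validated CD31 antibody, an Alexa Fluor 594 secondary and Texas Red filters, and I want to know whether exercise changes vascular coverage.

The standard approach is to stain CD31 and threshold the red image, and its weakness is that anything else bright in that channel counts as vessel. That becomes serious in tissue expressing mKate2, which can keep fluorescing after formalin, paraffin and dewaxing and so enlarge the apparent Alexa Fluor 594 area.

Your tumors, though, grew from parental cells in wild-type hosts. Neither contains mKate2, so go ahead with the reagents you have.

1. Cut sections of equal thickness at several predefined depths in every tumor. Code the slides to conceal the housing group.
2. Dewax, rehydrate and perform the retrieval validated for your antibody. Block, apply anti-CD31 followed by the Alexa Fluor 594 secondary, and counterstain with DAPI. Include both groups in each run.
3. Add your routine controls, namely a known positive tissue and a tumor section without primary antibody. The latter shows nonspecific secondary binding and ordinary autofluorescence, including that of red blood cells.
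4. Choose a Texas Red exposure that does not saturate the brightest vessels, and keep it throughout. Sample fields on a regular grid.
5. Outline viable tumor, leaving out necrosis, folds and surrounding skin by the same rules for every specimen.
6. Set a single threshold from the controls. Look over some overlays from each group to see that it traces vessel walls, and that the no-primary section is nearly blank.
7. For each mouse, divide the total CD31-positive area by the total viable area sampled and multiply by 100.
8. Compare the groups and give the difference with a confidence interval. If mice shared cages and wheels, account for cage in the analysis.

You can interpret the result as CD31-positive vascular coverage in the ordinary way.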